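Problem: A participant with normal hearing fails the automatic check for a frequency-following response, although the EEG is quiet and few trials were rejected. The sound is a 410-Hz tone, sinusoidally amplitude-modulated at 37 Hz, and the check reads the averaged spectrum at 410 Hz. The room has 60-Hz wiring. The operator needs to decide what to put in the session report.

Such recordings can arise because modulation adds sidebands, here at 373 and 447 Hz, and healthy listeners occasionally respond detectably only there. Neither coincides with a mains harmonic, so test both alongside 410 Hz for all participants. Divide each target's power by the mean of 20 nearby bins free of mains and other responses. Report a response, naming the frequency, if any ratio exceeds 4.54, the F(2, 40) threshold at 0.05/3. Otherwise, report "not detected." How often this happens is poorly established, so check sideband-only findings with a repeat recording and a clamped-tube run.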